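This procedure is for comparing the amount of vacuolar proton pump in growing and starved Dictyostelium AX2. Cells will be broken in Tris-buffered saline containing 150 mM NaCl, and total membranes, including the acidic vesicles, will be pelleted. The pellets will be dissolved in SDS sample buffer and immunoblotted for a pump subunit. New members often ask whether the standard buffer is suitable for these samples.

Isolation above roughly 25 mM monovalent ions makes acidic Dictyostelium vesicles clump and lose acidity. Labs vary in seeing this, so anyone measuring vesicle pH or uptake should check their buffer against a low-salt sucrose one. Here the whole pellet goes into SDS, and neither acidity nor clumping affects the readout.

1. Wash equal numbers of cells in cold phosphate buffer to remove the growth medium.
2. Break them on ice in Tris-buffered saline with protease inhibitors, which limit degradation of the subunit.
3. Spin briefly at low speed to remove unbroken cells, treating all samples alike so that recovery is comparable.
4. Centrifuge the supernatant at 100,000 × g for one hour at 4 °C. This collects membranes whether they are dispersed or stuck together.
5. Resuspend the pellets, measure protein, and dissolve equal amounts in SDS sample buffer so that the lanes can be compared.
6. Blot and normalize to a total-protein stain to correct for loading differences.

Use the standard saline for both growing and starved samples.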